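A fluorescence assay is supposed to show how far a gel of silk and tissue matrix has crosslinked. Unfortunately, the matrix shines in the same channel and loses brightness during treatment, possibly because it is oxidised. The reaction then appears weaker than it is.

An ultraviolet assay for dipicolinic acid in bacterial spores errs the other way. Unidentified material absorbs alongside the acid, so nearly empty mutants can look well stocked until a more selective test is used. Either number is a sum, mistaken for one of its parts.

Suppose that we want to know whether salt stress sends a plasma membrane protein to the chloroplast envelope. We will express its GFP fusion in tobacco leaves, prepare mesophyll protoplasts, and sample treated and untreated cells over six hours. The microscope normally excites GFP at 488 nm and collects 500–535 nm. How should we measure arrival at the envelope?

Brightness at the rim would be another such sum, with the chloroplast supplying the unwanted part. As in the spores, it could suggest a protein that isn't there. If stress alters that background, as treatment does in the gel, it could also fake or conceal movement, though that remains a suspicion.

Chloroplast autofluorescence can produce a green outline at standard GFP settings. Neither its envelope-like shape nor chlorophyll's far-off red peak rules this out.

At each time, image GFP-free cells given the same treatment and settings. Measure the rim's fluorescence lifetime against the labelled plasma membrane, typically 2–3 ns, and the usually shorter-lived chloroplast interior. Alternatively, separate the spectra using GFP and unlabelled chloroplasts as references. Claim arrival only after identifying GFP at the rim and distinguishing the envelope from adjacent membranes with markers.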